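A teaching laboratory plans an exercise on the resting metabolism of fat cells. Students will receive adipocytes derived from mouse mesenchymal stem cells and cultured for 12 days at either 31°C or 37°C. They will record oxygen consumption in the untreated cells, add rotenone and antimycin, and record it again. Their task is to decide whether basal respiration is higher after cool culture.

Most people would put both groups in the analyser at 37°C and compare their rates, and here that is the right choice.

Assay temperature does cause trouble when the question concerns maximal respiration. After FCCP, cool-adapted cells of this type exceed controls at 31°C but only equal them at 37°C, so a capacity comparison needs both temperatures. The students, however, are measuring basal respiration alone. That is about 2.5-fold higher in adapted cells at either assay temperature, and a second run would not change their answer.

They should equilibrate both groups at 37°C in the same medium and take several readings once the rate is steady. From each well's mean they should subtract the rate remaining after rotenone and antimycin, which removes non-mitochondrial oxygen use. After normalising to cell number, they can compare the groups across replicate cultures.

The exercise should go ahead as a single 37°C assay, with the result reported as a difference in basal respiration at that temperature.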